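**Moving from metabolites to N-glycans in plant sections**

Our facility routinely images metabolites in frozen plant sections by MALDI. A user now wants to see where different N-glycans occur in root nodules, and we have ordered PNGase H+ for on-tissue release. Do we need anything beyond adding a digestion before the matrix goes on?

Yes, switch to formalin-fixed, paraffin-embedded material. Cryosections that work well for metabolites can produce no N-glycan signal, possibly because nothing anchors the glycoproteins during washing. Allow 24 hours in 10% formalin before embedding. Give dewaxed, rehydrated sections 30 minutes of steam retrieval in citraconic buffer at about pH 3, and move them straight to a desiccator. Leave out the water exchange found in PNGase F protocols, as PNGase H+ performs best around pH 2.6. Experience elsewhere is sparse and mixed, so try spare tissue before accepting the whole batch.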